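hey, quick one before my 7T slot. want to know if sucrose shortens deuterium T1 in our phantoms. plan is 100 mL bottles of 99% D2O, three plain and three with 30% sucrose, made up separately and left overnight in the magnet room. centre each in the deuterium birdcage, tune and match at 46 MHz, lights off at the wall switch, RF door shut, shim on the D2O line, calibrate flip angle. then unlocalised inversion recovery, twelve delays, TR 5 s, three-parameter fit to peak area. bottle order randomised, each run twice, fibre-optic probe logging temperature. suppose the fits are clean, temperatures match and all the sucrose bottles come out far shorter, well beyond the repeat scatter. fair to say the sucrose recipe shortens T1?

Inversion recovery is most familiar from protons, so let's check that it carries over to these bottles. Deuterium relaxes mainly through its quadrupole interaction, at a rate set by molecular tumbling. In an ordinary liquid, the quadrupolar splitting averages away and we expect simple exponential recovery. Plain D2O has a T1 of roughly 0.4 seconds at room temperature, so a 5 second TR is ample. Sucrose slows water reorientation, which should shorten it.

Could the sugar fool the measurement instead? It might change coil loading or the inversion, but you tune and calibrate each bottle, and the three-parameter fit allows for imperfect inversion. It might broaden the line, but you shim and fit areas. Some deuterons exchange onto sucrose hydroxyls, but they are a small fraction and are part of what the recipe does. Dissolved oxygen and trace metals matter much less than for protons, because deuterium has a small magnetic moment. Unlocalised acquisition is also fine, since the bottle supplies essentially all the signal.

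Radiation damping deserves a thought with this much concentrated liquid in a tuned coil. It is roughly a hundred times weaker than for water protons at the same field, coil quality and filling, though not necessarily zero. However, the plain bottles contain more deuterium and should have lines at least as narrow, so any hastened recovery would affect them most. That works against the result you describe. Temperature could shift T1 appreciably, but you have equilibrated and measured it, while separate preparations and random order make one bad bottle or scanner drift implausible.

So yes, with clean fits, matched temperatures and a gap far beyond the scatter, it is fair to say the sucrose recipe shortens deuterium T1 in these phantoms at 7 T and that temperature. I am very confident in that reading, and the risk of an artefact producing it is low. Go ahead as planned.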